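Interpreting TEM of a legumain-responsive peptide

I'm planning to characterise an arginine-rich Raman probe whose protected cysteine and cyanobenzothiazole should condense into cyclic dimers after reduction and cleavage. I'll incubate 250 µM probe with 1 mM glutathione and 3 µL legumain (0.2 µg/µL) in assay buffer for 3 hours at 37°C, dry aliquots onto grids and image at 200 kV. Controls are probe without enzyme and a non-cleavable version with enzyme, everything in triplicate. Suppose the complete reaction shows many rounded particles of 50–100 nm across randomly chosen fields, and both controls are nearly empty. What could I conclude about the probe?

If the conclusion of enzyme-triggered assembly proved wrong despite clean controls, the likeliest hidden step would be drying. Evaporation concentrates peptide, salts and protein, and can leave rounded deposits. However, both controls contain comparable peptide, buffer and glutathione, and one also contains legumain. Their nearly empty grids argue strongly against ordinary drying residue, enzyme aggregates or complexes of the intact arginine-rich probe.

What those controls cannot exclude is a cleavage product that stays dissolved in the tube and aggregates only on the grid. That would require the product to remain soluble at up to about 125 µM dimer, yet form abundant, discrete particles on drying while its precursor forms almost none. This is possible, but less likely than assembly in solution. Cysteine and cyanobenzothiazole condense rapidly, and the resulting rigid aromatic macrocycles are prone to stacking, particularly if cleavage removes the solubilising arginines. Drying is more likely to alter the particles' apparent size than to account for their existence.

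The supported conclusion is therefore that, under reducing conditions, the probe forms nanoparticles in a manner dependent on legumain and its cleavable sequence, with dried diameters of 50–100 nm. This is consistent with the designed condensation and self-assembly. The images do not themselves identify cyclic dimers, which would take LC-MS, or give the hydrated size, which light scattering could supply. The result applies to 250 µM probe in buffer, with assembly inside cells remaining a separate question.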